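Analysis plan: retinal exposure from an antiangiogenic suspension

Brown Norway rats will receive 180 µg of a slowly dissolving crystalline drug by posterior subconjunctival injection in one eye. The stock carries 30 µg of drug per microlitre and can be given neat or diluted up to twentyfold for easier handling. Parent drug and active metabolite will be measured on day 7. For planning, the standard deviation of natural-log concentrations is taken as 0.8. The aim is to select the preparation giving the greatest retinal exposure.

The primary contrast will be 6 µL of neat stock against the same stock made up to 120 µL with saline. We predict higher retinal levels with 6 µL, provisionally by 3- to 20-fold. Scleral area alone would predict the reverse, but ignores the extra conjunctival blood vessels and lymphatics that may clear a dispersed depot.

For 80% power at two-sided 5% significance, group size is about 1 + 16(s/ln R)². With standard deviation s = 0.8 and fold difference R = 3, this rounds up to 10 rats.

We will compare log concentrations by Welch's t-test and report the geometric mean ratio with its 95% confidence interval. The quantification limit must accommodate the diluted group. Retina will be separated from choroid and pigment epithelium, needle output assayed, and reflux recorded.

Evidence for the prediction is slight, and its mechanism is unconfirmed. Additional animals will therefore provide injection-site assays immediately after dosing and on days 2 and 7. An initial deficit would suggest reflux or underdosing, while a steeper fall would suggest faster clearance. Conclusions will not extend to solutions, early peaks or polymer-controlled release.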